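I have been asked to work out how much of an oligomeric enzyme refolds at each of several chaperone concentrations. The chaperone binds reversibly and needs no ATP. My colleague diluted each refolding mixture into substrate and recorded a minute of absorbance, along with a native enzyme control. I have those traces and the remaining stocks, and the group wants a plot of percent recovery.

One minute will not be enough. Bound subunits may be nearly folded, but they need to assemble to work, and rebinding delays that after dilution. Initial rates would therefore undercount recovery more severely as chaperone rises.

I will repeat the assays, recording well past the lag, which can last ten minutes or more. For each trace, I will fit the steepest sustained linear segment. Percent yield is 100 times that slope divided by the steepest slope for equal native enzyme, both corrected for the blank. Any trace still accelerating needs longer.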